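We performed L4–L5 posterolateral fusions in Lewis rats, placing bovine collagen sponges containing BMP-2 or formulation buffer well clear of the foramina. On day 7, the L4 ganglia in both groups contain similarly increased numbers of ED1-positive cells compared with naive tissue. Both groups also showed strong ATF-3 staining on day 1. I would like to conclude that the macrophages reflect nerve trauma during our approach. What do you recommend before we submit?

Add rats given the same operation without a sponge, alongside concurrent buffer-sponge rats. Buffer-soaked collagen can recruit macrophages even to ganglia and nerves it probably does not touch. Your ATF-3 staining cannot exclude this, because surgery alone can match that signal with fewer macrophages.

Compare day 1 ATF-3, then subtract sponge-free from buffer-sponge ED1 counts per area at day 7. An excess despite similar ATF-3 implicates the implant. Existing evidence is sparse, so measure this for your product. Otherwise, name the soaked sponge as a likely contributor that you cannot separate from trauma.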